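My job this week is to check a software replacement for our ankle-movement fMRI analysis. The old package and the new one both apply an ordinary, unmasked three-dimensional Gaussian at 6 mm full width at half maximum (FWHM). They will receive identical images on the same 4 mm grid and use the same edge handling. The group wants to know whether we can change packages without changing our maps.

Is matching the width enough here? It wouldn't be if one package stopped averaging at the white and pial surfaces. That filter would pool fewer voxels at the same FWHM, and I'd have to match noise reduction before crediting any advantage to anatomy.

But these are both plain Gaussians on one grid. The same width specifies the same weights, apart from numerical details such as where the kernel is cut off, so it also specifies the same averaging. I have no reason to tune either width. And since the question is whether the outputs agree, an unsmoothed condition or a held-out reference wouldn't help answer it.

I'll do the normal software check. I'll set a tolerance beforehand and confirm the units, using sigma = FWHM/2.355 if either package wants a standard deviation. Then I'll process the same runs with both, subtract the smoothed images, fit the same model, and compare the z-maps and thresholded regions.

If the differences are within tolerance, I'll approve the replacement at 6 mm.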